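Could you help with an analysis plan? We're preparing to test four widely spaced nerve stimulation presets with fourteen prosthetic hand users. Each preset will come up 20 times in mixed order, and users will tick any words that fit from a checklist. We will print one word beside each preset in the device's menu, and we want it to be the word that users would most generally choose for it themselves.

Compare the words directly. Your menu needs a word that people share, so differences in word choice are exactly what you should count.

Word-by-word comparison misleads when the question is whether sensations change at the same places. People can mark the same change with different words, and that question calls for correlating each person's distances between stimuli. Those distances discard which words were used, so they cannot supply a menu label.

For each user and preset, divide the number of felt trials on which a word was ticked by the total number of felt trials. Average these proportions across users, giving everyone equal weight, and rank the words for each preset. Beside each average, list how many users chose that word, so that you can favour broad use over heavy use by a few.

Lay the four rankings side by side. If one word leads for two presets, give it to the one it describes more often and take the other's next most widely shared word. Then print those four words in the menu.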